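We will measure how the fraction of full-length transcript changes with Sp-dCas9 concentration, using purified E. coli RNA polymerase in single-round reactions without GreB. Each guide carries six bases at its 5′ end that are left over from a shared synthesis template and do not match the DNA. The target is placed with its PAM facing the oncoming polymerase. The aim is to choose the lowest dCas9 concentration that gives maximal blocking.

The six extra bases will be treated as neutral. An unpaired 5′ tail of this length increases read-through when polymerase enters the complex at its PAM-distal end. On our template, polymerase arrives at the PAM-proximal end, where such a tail makes no detectable difference and an ordinary guide blocks almost completely. We will therefore use the guides as prepared, with no redesign and no tail-free comparison arm.

For each lane, we will subtract background from the full-length band and normalize to a loading control. Read-through will be calculated as this value divided by the mean for reactions lacking dCas9. Binding time, transcription time and template concentration will be held constant across three independent titrations.

We will plot read-through against dCas9 concentration, showing each replicate and the mean. If substantial full-length product persists at the highest concentrations, we will check guide loading and DNA binding first. The working concentration will be the lowest one at which read-through reaches its lower plateau in all three titrations.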